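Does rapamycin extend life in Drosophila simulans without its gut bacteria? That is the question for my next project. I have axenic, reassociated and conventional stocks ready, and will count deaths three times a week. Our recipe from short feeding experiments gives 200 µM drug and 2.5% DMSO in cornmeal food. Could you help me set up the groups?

The usual choice would be to keep your recipe for comparability and add a plain-food group. However, 2.5% DMSO can itself kill axenic flies, hiding any lifespan benefit, and the extra group would only tell you that the cohort was wasted.

Build the experiment around 0.25% instead. Your stock becomes 200 µM divided by 0.0025, or 80 mM. Confirm that it dissolves fully, filter sterilize it, and add 250 µL per 100 mL of food. If it will not dissolve, lower the dose.

This sensitivity is known from a single fly strain and may differ in yours. First compare vehicle with plain food in your axenic flies, ideally over the whole lifespan, keeping the sexes separate.

Then give each of your three stocks plain food, vehicle food and drug food, with identical DMSO in the last two. Reassociated flies need both controls because returning bacteria may not restore tolerance. If the vehicle shortens life anywhere, reduce it and repeat. Otherwise, estimate each stock's lifespan gain over its own vehicle group and compare those gains.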